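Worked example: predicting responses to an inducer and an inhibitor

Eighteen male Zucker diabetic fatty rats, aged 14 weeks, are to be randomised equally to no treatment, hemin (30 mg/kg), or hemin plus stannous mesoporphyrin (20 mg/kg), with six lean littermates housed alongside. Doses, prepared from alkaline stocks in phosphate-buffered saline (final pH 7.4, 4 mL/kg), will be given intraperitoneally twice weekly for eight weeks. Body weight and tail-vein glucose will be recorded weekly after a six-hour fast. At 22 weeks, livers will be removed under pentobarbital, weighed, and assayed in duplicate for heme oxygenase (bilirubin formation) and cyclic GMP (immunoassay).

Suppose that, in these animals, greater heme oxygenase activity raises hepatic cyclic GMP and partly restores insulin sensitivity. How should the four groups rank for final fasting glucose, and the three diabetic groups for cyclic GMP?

The untreated rats receive no injections, so the vehicle could contribute to apparent drug effects. However, a roughly 400 g rat receives only 1.6 mL of neutral, calorie-free saline twice weekly, against a daily water intake of tens of millilitres or more. Handling raises glucose for hours at most, and both drug groups are injected alike, so neither fluid nor stress should reorder the groups.

The inhibitor might also be outcompeted or wear off between doses. Each dose supplies roughly 46 μmol/kg hemin and 27 μmol/kg stannous mesoporphyrin, but the inhibitor acts at nanomolar concentrations, against a roughly micromolar Michaelis constant for heme. It also resists degradation by the enzyme and persists in liver for days, so it should suppress both induced and some basal activity across the three- to four-day interval.

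Final fasting glucose should therefore rank lean < hemin < untreated diabetic ≤ hemin plus inhibitor, with hemin giving only partial correction. Hepatic cyclic GMP should rank hemin > untreated diabetic ≥ hemin plus inhibitor. The inhibitor should abolish hemin's benefit, and will push values beyond those of untreated rats to the extent that basal heme oxygenase activity supports cyclic GMP and insulin sensitivity.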